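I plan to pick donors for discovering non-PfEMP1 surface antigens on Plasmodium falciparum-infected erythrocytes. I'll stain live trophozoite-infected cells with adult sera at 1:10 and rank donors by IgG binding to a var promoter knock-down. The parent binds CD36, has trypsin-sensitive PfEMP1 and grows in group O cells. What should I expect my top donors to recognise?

Your ranking assumes that a repressed gene contributes nothing, but repression usually leaks, and sensitive readouts magnify leaks. Bacteria can even die out from carrying a switched-off DNA-moving enzyme, probably because a little is still made.

Your knock-down probably displays some PfEMP1, accounting for about half its IgG binding. Expect some top donors to be strong responders to the very antigen you meant to exclude.

Rank them instead on a matched SBP1 knockout, which fails to export PfEMP1 to the surface, or on knock-down cells given 10 µg/mL TPCK-trypsin for 15 minutes at 37 °C, followed by inhibitor and washing. Keep the dose low, since RIFINs reportedly withstand it but are cut at 1 mg/mL, and check by Western blot that RIFIN and STEVOR survive.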